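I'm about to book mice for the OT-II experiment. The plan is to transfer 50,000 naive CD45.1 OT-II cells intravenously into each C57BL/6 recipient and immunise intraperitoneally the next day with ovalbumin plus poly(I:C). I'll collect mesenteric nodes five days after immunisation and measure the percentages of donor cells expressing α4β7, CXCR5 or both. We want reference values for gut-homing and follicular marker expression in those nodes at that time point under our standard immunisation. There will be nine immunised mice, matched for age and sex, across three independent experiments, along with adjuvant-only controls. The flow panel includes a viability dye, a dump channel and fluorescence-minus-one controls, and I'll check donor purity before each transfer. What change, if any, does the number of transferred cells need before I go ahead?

Of 50,000 transferred cells, you might expect several thousand to engraft, which is well above the natural number of precursors for that epitope. Competition for antigen and for contact with dendritic cells and B cells can affect division and differentiation, so your α4β7 and CXCR5 percentages may depend partly on that input. This would matter if you meant them to represent an endogenous response. But you want reference values for donor cells in one tissue, on one day, under a defined protocol, and the transfer number is part of that definition.

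Going much lower would also have a cost. Only a fraction of the donor cells will be in the mesenteric nodes, and the double-positive population may be a small fraction of those. With an input of hundreds or a few thousand, variable engraftment and low event counts would probably make your reference values noisier. Going higher would buy events at the price of more competition, and I doubt you need them. Intraperitoneal antigen reaches the mesenteric nodes, and five days of expansion with poly(I:C) should give you a readily measurable population.

The adjuvant-only mice will probably yield few donor cells, so their subset percentages will be imprecise. That doesn't call for a larger transfer, since their job is to show what happens without antigen, and your reference values come from the immunised mice. Mistaking background for rare donor cells is another possible worry, but CD45.1, the dump channel and the viability dye address it, while the fluorescence-minus-one controls help place the marker gates. Your purity checks and three independent experiments cover variation between cell preparations.

Some gut-homing cells may have left the nodes by day five, and some CXCR5-positive cells will not become mature follicular helpers. Neither undermines a description of marker expression in those nodes at that time.

I'm fairly confident the number needs no change. Keep it at 50,000 cells per recipient and book the mice.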